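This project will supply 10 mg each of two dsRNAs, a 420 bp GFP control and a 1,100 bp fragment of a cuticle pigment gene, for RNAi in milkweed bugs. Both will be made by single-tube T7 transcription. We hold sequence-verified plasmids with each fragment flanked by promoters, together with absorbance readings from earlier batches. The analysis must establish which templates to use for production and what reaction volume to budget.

We will build templates with outward-facing promoters, each driving its own target copy, and use them for production if a pilot confirms their advantage. We anticipate roughly three- to sevenfold higher yield, because the existing inward-facing promoters probably make polymerases interfere. Prior evidence is limited to a few targets under one set of conditions.

Each insert will carry direct target repeats around two back-to-back T7 promoters spaced about 225 bp apart, with three terminators at each outer end. We will verify that both repeats survive cloning and linearize within the backbone.

Old and new templates will be transcribed at 250 fmol per 20 µL for two hours at 37°C. All samples will receive DNase and RNase T1 before purification, since terminators reduce apparent multimers relative to run-off only with trimming.

Mass in µg will be calculated as A260 × 46.5 × dilution factor × volume in mL. Native gels will provide the full-length fraction, excluding slower multimers and shorter duplexes. Production volume will equal 10 mg divided by full-length yield per mL of reaction.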